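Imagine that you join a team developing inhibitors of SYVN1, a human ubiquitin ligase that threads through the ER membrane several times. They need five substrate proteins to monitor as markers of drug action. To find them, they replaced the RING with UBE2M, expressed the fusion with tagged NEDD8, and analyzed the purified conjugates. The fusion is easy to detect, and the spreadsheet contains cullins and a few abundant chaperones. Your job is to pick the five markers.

Picking the top five rows could build the whole drug assay on background. Cullins receive NEDD8 anyway, and abundant chaperones turn up in many purifications. Nobody has shown that this fusion transfers anything. When you preserve a multipass ligase's membrane region, you can get plenty of protein with almost no activity.

So go back one step. Beside the existing construct, make a RING-free fusion of the smallest plausible cytosolic binding domain, and another that continues through the next binding region. Do you lose every membrane substrate by dropping the anchor? You need not, because a soluble fragment can reach such proteins from the cytosol.

Express all three with tagged NEDD8 in knockout cells and compare them with unfused SYVN1. Demand both a rise in total conjugates and labeling of a known substrate, then repeat the screen with whichever constructs deliver. The precedent is just one related ligase, AMFR, so measure before declaring a winner. Choose your markers only after confirming that intact SYVN1 binds them and controls their ubiquitination.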